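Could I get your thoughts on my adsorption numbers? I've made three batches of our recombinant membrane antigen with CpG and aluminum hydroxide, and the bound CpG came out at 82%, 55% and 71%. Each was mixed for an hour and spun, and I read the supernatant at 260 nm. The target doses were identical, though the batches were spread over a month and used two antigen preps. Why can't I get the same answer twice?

My best bet is that the antigen preps bring different amounts of something into the mix. In order of likelihood:

1. Buffer carryover differs. Phosphate competes strongly with CpG for aluminum hydroxide, and a more dilute prep contributes more buffer at the same dose. Exchange both into the same phosphate-free buffer, such as 10 mM Tris with saline at pH 7.4, and match the detergent.
2. The reading includes more than CpG. Free protein, host nucleic acid, Triton and gel fines all raise A260. Spin twice, check scatter at 320 nm, and subtract a matched formulation without CpG.
3. The aluminum dose or mixing varies. The gel settles, so resuspend it before every withdrawal, and fix the order and timing of additions.

First check whether the two batches sharing a prep were the closest pair. Then run both preps and a no-antigen control in triplicate on one day, each with its own blank, plus CpG without gel or detergent to define the input.

A prep difference that disappears after blanking is optical, while one that persists suggests competition. Scattered replicates point to handling. If everything agrees, suspect changes in the stocks over the month, including accidental freezing of the gel.

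If your detergent is LDAO, carryover may precipitate free CpG, which then counts as bound. This doesn't happen in every formulation, so spin CpG in each final buffer without gel, and reduce the LDAO if the supernatant reads below the input.

If binding still wanders, you may be near capacity, so try twice the aluminum, provided your dose limit allows.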